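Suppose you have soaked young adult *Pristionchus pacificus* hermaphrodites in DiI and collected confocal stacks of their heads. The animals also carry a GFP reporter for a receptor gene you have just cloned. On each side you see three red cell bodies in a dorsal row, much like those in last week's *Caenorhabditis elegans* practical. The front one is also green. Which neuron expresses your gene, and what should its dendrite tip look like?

Your green cell is most likely ADF, and you should expect two cilia on a bulbous base. Last week's row was ASK, ADL, ASI. Here, however, the putative ADF takes up dye and ASI stays dark, so the row reads ADF, ASK, ADL. You still count three cells, yet every borrowed name would be wrong.

So start with something independent of dye uptake. Follow the axons and find the one that skips the amphid commissure, enters the nerve ring from the side and branches dorsally and ventrally. That belongs to ADL, and it should lead you to the rear cell. Now count forward to ASK and then ADF.

For confirmation, put DiO on animals without GFP. Within this row, only ADL should fill. A *Ppa-odr-7* reporter should mark the front cell.

Then look for the swollen base roughly 14 µm behind the nose tip, remembering that bundled cilia can look single. Write "putative ADF" in your legend, because that name rests largely on shape and does not establish function.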